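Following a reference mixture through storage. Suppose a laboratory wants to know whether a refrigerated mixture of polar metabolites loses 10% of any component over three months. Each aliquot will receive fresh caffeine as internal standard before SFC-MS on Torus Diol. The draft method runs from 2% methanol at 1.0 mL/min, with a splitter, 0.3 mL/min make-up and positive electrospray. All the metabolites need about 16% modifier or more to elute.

A quick reading of these ratios could report decay in a sound mixture, or miss a real loss. Under the draft conditions, caffeine's area has an RSD of about 15%, which is larger than the change being sought. Make-up flow does not prevent this, and constant retention times give no warning. The spray is thought to pulse while CO2 dominates the eluent.

Since the metabolites elute well above 10% modifier, begin the gradient there, and do so before measuring time zero. Inject a single aliquot six times with each start, acquiring inline UV alongside MS. For caffeine and one later, UV-absorbing metabolite, divide the standard deviation of the areas by their mean. When only caffeine's MS areas vary widely, suspect the MS end.

Can the higher start be relied on to succeed? Not without checking, because better precision with unharmed separation is so far a matter of anecdote. Should it fail, or the UV areas also vary, investigate diluent, injection volume, points per peak and integration. When caffeine's scatter drops and the first metabolites remain distinct, fix the start at 10% for every time point.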